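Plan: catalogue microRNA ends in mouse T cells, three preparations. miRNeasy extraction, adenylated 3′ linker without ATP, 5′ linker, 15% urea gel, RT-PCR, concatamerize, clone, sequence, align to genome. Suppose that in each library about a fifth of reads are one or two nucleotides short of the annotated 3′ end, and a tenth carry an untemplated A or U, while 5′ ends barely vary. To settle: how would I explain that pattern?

What I actually read is the junction between each RNA and its linker, so I wonder whether uniform cellular microRNAs could acquire this pattern during cloning.

Degradation would have to shorten a fifth of the molecules at just one end. Phenol and guanidinium inactivate nucleases promptly, and hydrolysis or common contaminating RNases leave 3′ phosphates that cannot accept the linker. Addition is similarly unlikely: ligation supplies no free ATP or UTP for tailing, and the linker's activating AMP is released. Any extra A from PCR lands outside the linkers. Faulty linkers or sequencing errors would not readily give a tenth of reads a specific A or U. With uniform starting RNA, I would expect nearly uniform reads.

Ligase preferences could shift the proportions, but they cannot create the variants.

I would therefore explain the pattern as real 3′ isomiRs. The short forms reflect exonuclease trimming and variable Drosha or Dicer cleavage, while the extra A or U reflects terminal nucleotidyl transferases. The 5′ end stays uniform because processing and Argonaute loading select it and Argonaute shelters it, preserving the seed. I would treat the fractions as approximate, since additions that match the genome go uncounted.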